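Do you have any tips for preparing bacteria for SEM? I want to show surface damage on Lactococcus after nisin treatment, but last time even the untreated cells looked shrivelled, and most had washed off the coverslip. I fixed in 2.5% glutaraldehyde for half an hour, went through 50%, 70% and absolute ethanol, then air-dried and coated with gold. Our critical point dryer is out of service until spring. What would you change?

Replace air-drying from ethanol with hexamethyldisilazane (HMDS), since surface tension probably caused the shrivelling.

1. Wash off the medium and settle a dense suspension on poly-L-lysine coverslips for 30 minutes. If cells still detach, collect them on 0.2 µm polycarbonate filters.
2. Fix in 2.5% glutaraldehyde in 0.1 M phosphate buffer for two hours, or overnight at 4 °C, then rinse.
3. Dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol, ten minutes each, keeping samples submerged.
4. In a fume hood, give ten minutes in 1:1 ethanol and HMDS, then two changes of pure HMDS. Drain and dry overnight.
5. Coat with 5 to 10 nm gold.

Try untreated cells first. If they still collapse, add an hour in 1% osmium tetroxide (also in the hood) before dehydration.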